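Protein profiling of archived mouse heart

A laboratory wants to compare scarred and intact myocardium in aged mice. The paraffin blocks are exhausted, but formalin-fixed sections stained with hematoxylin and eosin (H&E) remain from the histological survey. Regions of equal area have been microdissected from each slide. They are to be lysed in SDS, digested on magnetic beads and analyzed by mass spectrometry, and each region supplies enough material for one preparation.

The most important decision is to wash the proteins on the beads before reducing and alkylating them. Conventional bead digestion, known as SP3, adds DTT and iodoacetamide directly to the lysate. With H&E tissue, this can sacrifice up to 80% of the peptide yield, and later washes cannot be trusted to recover it. Cleaning first brings the yield close to that of unstained tissue. Eosin is the suspected cause, although the mechanism is unproven.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, omitting DTT and iodoacetamide.
2. Clear the lysate and add 200 µg of beads. For larger samples, use ten times the protein mass.
3. Add 2.5 volumes of acetonitrile, giving about 70%, and shake for 10 minutes.
4. Remove the supernatant on a magnet. Wash twice with 70% ethanol and once with acetonitrile.
5. Resuspend in 80 µL of 50 mM ammonium bicarbonate, and reduce with 10 mM DTT for 45 minutes at 50 °C.
6. Cool, and alkylate with 20 mM iodoacetamide for 45 minutes at 22 °C in darkness.
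7. Digest overnight at 37 °C with trypsin at 1:50 enzyme to protein, then add an equal dose for four hours.
8. Remove residual SDS by adding formic acid to 1%, followed by acetonitrile to 95%. Acidifying first substantially improves recovery. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is confined to human brain, so establish the effect in heart beforehand. Prepare matched stained and unstained sections from several spare hearts in both orders, and measure peptides fluorometrically. For equal tissue amounts, stained yield divided by unstained yield should approach one when washing comes first. Also compare missed cleavages and check that profiles group by animal rather than stain. Identification counts are a poor test, because injecting equal peptide masses conceals the loss.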